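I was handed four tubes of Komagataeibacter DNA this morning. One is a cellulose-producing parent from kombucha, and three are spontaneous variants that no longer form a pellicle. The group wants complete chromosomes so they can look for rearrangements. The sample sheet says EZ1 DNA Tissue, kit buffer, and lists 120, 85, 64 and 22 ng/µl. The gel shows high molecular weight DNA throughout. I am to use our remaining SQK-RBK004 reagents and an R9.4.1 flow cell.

My first instinct is to divide 400 ng by each concentration, which gives 3.3, 4.7 and 6.3 µl for the first three tubes. But I also need to think about the liquid that goes in with the DNA. EZ1 buffer is said to inhibit this transposase preparation beyond 2 µl, with sodium azide as the possible culprit. All three volumes exceed that, and a good gel tells me nothing about inhibitors.

So I will take whichever is smaller, 2 µl or 400 divided by the concentration, and bring it to 7.5 µl with nuclease-free water. Here that means 2 µl plus 5.5 µl, delivering 240, 170 and 128 ng.

Can I live with that? Something near 125 ng can close a bacterial chromosome, and less might work too. I would rather be short of DNA than inhibit the reaction. Cleaning these three would add handling and lose material for no expected gain. I won't be swayed by a low A260/230 either, because this buffer lowers it anyway.

The last tube would deliver only 44 ng, which is too far short for comfort. I will bind it to 1× AMPure beads, flicking to protect the long fragments, then wash and elute in about 20 µl of water. After a fresh Qubit reading I can use the volume that holds 400 ng, up to the whole 7.5 µl.

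During the run I want 50× or better on each barcode. I will flag anything under roughly 30×, or with a mean length under 2 kb or an N50 under about 3 kb. Flye goes first, followed by another assembler if a chromosome stays open, although repeats could defeat both.

I should remember that neither the strength nor the cause of the inhibition is established. To see how it behaves here, I will give extra barcodes to 4 and 6 µl of the 64 ng/µl extract and to a bead-cleaned aliquot.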